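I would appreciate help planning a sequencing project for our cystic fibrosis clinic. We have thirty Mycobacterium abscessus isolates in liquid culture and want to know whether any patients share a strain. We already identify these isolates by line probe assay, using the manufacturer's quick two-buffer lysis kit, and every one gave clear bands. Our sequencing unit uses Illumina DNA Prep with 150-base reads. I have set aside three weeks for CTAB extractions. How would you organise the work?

Before committing those weeks, try your existing kit, presumably GenoLyse. Its alkali might seem to rule out tagmentation, which requires double-stranded DNA, yet purified extracts from tuberculosis cultures can rival CTAB. That evidence is limited and does not cover M. abscessus, so split several isolates, including sparse ones, between both methods.

1. Heat-inactivate the cells, wash in saline and treat with DNase. Run the kit with ten minutes at 95°C.
2. Centrifuge for ten minutes at 21,000 × g. Combine 190 µL of supernatant, 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol.
3. Leave for an hour at −20°C and centrifuge for ten minutes at 4°C. Rinse with 70% ethanol, dry and dissolve in 20 µL of water.
4. Purify with 20 µL of AMPure XP beads.
5. Amplify a mycobacterial target of about 600 bp, then prepare libraries.

Switch if library concentration, size, mapping and depth match CTAB. Test any other reagent separately, because Xpert buffer can give abundant DNA that fails both PCR and library preparation.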